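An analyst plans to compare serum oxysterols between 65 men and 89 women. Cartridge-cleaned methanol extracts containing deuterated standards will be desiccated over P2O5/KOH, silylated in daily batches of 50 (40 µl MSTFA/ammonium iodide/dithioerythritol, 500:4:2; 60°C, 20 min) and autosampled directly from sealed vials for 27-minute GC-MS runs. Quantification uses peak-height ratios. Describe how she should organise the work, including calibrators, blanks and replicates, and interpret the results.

Analyte-to-standard peak-height ratios, read against calibration curves, should give a fair comparison of the sexes. She should randomise coded sera across five batches, each with 13 men and about 18 women, in random injection order. That leaves room in each for a calibration series, procedural and solvent blanks, interspersed pooled serum controls and several independently extracted duplicates. Blanks reveal contamination and carryover, while pools and duplicates establish precision. She can then compare log concentrations, adjusting for batch, age and cholesterol, and report male-to-female ratios with confidence intervals, allowing for multiple comparisons.

Fifty runs take at least 22.5 hours, so could the last derivatives decay while waiting? That would require moisture, and these extracts are dried, sealed and sitting in excess MSTFA, which scavenges water. Sterol trimethylsilyl ethers normally last for days under such conditions. Any slight loss would also affect the deuterated standards and largely cancel in the ratio.

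The daily batches are therefore sound, and a clear difference between the sexes can be read as a difference in serum concentration.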